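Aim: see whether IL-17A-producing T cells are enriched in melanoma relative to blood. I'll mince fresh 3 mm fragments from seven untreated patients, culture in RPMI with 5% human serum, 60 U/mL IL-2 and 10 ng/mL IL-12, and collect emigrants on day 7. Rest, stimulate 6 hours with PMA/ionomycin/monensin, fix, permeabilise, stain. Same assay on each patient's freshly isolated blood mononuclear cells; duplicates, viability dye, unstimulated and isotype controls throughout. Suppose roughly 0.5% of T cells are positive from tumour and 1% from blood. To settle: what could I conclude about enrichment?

I would be comparing blood cells as they were in the patient with tumour cells that have spent a week in cytokines, so I need to ask whether that week could shift the IL-17A fraction by twofold or more. That is all it would take to erase the difference.

My first thought is that emigration and IL-2 select for cells that move and grow well. That could skew the population, although with only 60 U/mL IL-2 I couldn't be sure of the size or direction of the effect.

The IL-12 worries me much more. At 10 ng/mL it is a full polarising dose. It drives T-bet and interferon-γ, pushes human Th17 cells towards a Th1-like state in which many lose IL-17A, and favours Th1 and cytotoxic cells that swell the denominator. Seven days is ample for this, and neither a rest nor PMA/ionomycin should reset it. As a rough illustration, if the tumour started at 3%, half of those cells stopped making IL-17A and the other T cells expanded threefold, I would read about 0.5%. A real threefold enrichment would then look like twofold depletion. My staining controls would all look fine, because the change happens before the assay.

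So I could conclude only that IL-17A producers are rarer among these cultured emigrants than in fresh blood. The tumour figure is probably an underestimate, and it neither shows depletion nor rules out enrichment in the melanoma itself. To settle that, I would dissociate fresh tumour and stimulate it the same day alongside blood cells given the same enzyme treatment, comparing IL-17A within CD4 and CD8 T cells separately. If low yield forced me to culture, I would omit IL-12 and culture blood in parallel, while still treating the result as indirect.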